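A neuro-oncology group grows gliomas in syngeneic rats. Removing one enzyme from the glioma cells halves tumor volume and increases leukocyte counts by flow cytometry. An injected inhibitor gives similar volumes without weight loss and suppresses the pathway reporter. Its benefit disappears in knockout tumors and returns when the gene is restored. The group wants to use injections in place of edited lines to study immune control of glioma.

Start by approximating volume as V = V₀ × D × A, where V₀ is control volume, A is the intervention's effect through adaptive immunity, and D covers everything else. The measured ratio is then R = mean intervention volume / mean control volume = D × A.

A ratio of one half could come from either factor. Reporter and rescue controls cannot separate them. Injections also expose leukocytes and marrow, where losses need not alter weight.

Removing T and B cells sets A to 1. Therefore, measure R for drug and knockout in both normal and Rag2-deficient rats, and test the intervention-by-host interaction on log volumes. If R rises toward 1, the benefit requires adaptive immunity. If it stays equally low, D explains it, possibly including innate immunity.

Volume leaves infiltration undetermined, so count CD45+ cells per milligram around day five, before sizes diverge greatly, and again later. A drug can lower counts that deletion raises. Substitute injections only if dependence and direction both agree.

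Support for this reversal comes from limited mouse work, with mixed findings elsewhere, so verify it in rats.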